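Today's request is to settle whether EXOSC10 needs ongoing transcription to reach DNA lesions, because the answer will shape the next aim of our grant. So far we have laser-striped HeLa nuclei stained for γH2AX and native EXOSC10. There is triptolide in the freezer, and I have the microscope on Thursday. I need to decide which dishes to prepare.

The obvious comparison is triptolide against vehicle. But with vehicle alone, EXOSC10 stays packed in nucleoli and stripes are hard to see, so my reference could already look negative. I will give both arms 40 nM actinomycin D for the hour before irradiation, and check that both show equivalent release into the nucleoplasm. For the last 30 minutes, one gets 10 µM triptolide and the other gets vehicle. The actinomycin dose must stay selective for RNA polymerase I. If it inhibited polymerase II as well, I would suppress recruitment in my own control.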